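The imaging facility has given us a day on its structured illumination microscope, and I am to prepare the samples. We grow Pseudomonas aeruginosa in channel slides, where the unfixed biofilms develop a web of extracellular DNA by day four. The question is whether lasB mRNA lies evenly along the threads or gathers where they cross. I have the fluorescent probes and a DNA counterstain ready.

First I must titrate a partial DNase I digest, applied before hybridisation. Finer optics cannot reveal a probe that never bound, and in native threads the DNA hides the RNA it holds.

Four spare channels will receive RNase-free enzyme at 0, 0.02, 0.05 and 0.1 mg/mL in Tris buffer with magnesium and calcium. They'll sit at 37°C for 30 minutes before I rinse, probe and counterstain. I'm looking for the gentlest treatment that yields clear labelling while threads and crossings remain connected. Somewhere around 0.05–0.1 is likely, but that guidance comes from a narrow range of samples, so my channels must settle it.

Overdigestion is especially awkward for this question, because a fragmented thread could make evenly spread RNA look clustered. I'll check every apparent cluster against the DNA image and use the enzyme-free channel as my guide to the original web. Knockout and scrambled-probe channels will be digested just like the real ones. Even then, I am mapping only the RNA I have exposed, so brighter crossings might partly reflect easier access.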